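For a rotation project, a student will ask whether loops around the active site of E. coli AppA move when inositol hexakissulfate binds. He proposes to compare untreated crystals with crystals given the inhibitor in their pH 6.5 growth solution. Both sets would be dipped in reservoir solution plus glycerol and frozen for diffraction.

Would two identical, empty maps show that the inhibitor cannot bind?

No. Its potency is roughly a hundredfold lower in pH 5.5 acetate than in pH 3.0 glycine, so weak binding at the growth pH is the likely culprit.

What treatment gives the complex?

One working soak is 9 mM inhibitor, 0.6 M glycine pH 3.0, and 20% each of PEG 3350 and glycerol, for 10–25 minutes at 16 °C.

How should he cryoprotect?

He should keep that solution, raising PEG to 22% and glycerol to 30%, and treat controls identically without inhibitor.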